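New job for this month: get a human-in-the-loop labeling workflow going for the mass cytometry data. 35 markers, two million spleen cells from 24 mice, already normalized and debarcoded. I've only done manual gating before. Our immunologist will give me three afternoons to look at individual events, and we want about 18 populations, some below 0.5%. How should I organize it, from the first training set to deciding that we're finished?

I'd seed a random forest from your manual gates and spend the immunologist's time on the events it finds hardest. Beforehand, gate out beads, dead cells and doublets, arcsinh transform with a cofactor of 5, and check for batch effects. Agree on written definitions for the 18 populations, plus "other" and "unsure". Set aside six mice, spread across groups and batches, for testing.

From the other 18, take 200 to 500 events per population using conservative gates. Also run FlowSOM with about 100 to 200 clusters to find anything your gates miss. A 0.1% population has about 2,000 cells overall but would barely appear in a random review sample, so seek rare ones deliberately. Train with ranger in R, using class probabilities and balanced sampling. Prepare a display showing each event on familiar biaxial plots with its full marker profile, and try it out before the first session.

Use the first afternoon to check the seed populations and start reviewing, and the second for rounds of 30 to 50 events, retraining between them. Expect a few hundred labels per afternoon. Pick events with the smallest gap between their top two probabilities, spread across populations and mice, plus 10% at random. If doublets turn up, reject them individually or tighten the cleanup gates, and keep taking the most uncertain events. On cleaned data, backing off to around the 75th percentile of uncertainty can train a worse model than random picks, possibly because it skips rare populations and difficult boundaries. Give expert labels extra weight so the gated events don't swamp them. Stop training when under about 1% of calls change for two rounds and the rare populations' counts are stable too.

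Keep the third afternoon for blind labeling of the test mice, with about 15 to 20 events per predicted population and extras from the rare populations' nearest neighbors to catch missed cells. Judge each population separately, aiming for roughly 90% agreement, though samples this small reveal only substantial problems. You're finished when that holds and per-mouse frequencies match your manual gates, or differ for reasons you can explain.

If a population still fails, merge it with its parent or gate it by hand. If FlowSOM already separates all 18 cleanly, simply annotating clusters is quicker.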